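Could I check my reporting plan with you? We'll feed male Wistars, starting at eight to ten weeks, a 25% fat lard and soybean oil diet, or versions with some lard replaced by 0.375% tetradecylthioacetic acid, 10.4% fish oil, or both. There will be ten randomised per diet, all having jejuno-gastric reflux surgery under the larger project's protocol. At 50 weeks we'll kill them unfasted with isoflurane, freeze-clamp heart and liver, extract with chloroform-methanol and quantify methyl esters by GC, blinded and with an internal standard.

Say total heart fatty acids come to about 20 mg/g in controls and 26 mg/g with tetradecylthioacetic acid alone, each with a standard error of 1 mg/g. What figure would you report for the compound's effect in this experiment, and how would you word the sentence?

The reflux surgery could alter fat absorption and growth, so I first considered whether it really cancels. Every group has the operation and the diets are randomised, so a shared shift cannot create the difference. Surgery might modify the response to tetradecylthioacetic acid (TTA), but that would limit extrapolation to intact rats without biasing your estimate in operated ones. Only substantial, unequal losses over the 50 weeks would undermine that, and nothing you describe suggests them.

One thing that does not cancel is TTA itself, since it and its metabolites can contribute methyl ester peaks only in treated animals. To explain the 6 mg/g, however, they would have to make up nearly a quarter of heart fatty acids. That is implausible for a compound supplying about 1.5% of dietary fat, and GC lets you see its contribution directly. The lard it displaces is similarly slight.

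Unfasted animals could also differ in the lipid carried by blood trapped in the clamped heart. Roughly, 0.05 mL of plasma per gram and a difference of 3 mg/mL would contribute only 0.15 mg/g. Since TTA tends to lower plasma lipids, this would probably work against the increase anyway.

I would therefore report an increase of 6 mg/g, or 30%. The standard error of the difference is about 1.4 mg/g, giving a 95% confidence interval of roughly 3 to 9 mg/g with ten rats per group. I would write: "In male Wistar rats that underwent jejuno-gastric reflux surgery and were fed a 25% fat diet for 50 weeks, 0.375% TTA increased total cardiac fatty acids in the unfasted state by 6 mg/g tissue (95% CI 3 to 9), or about 30%, relative to operated controls (26 ± 1 versus 20 ± 1 mg/g, mean ± SEM, n = 10 per group)."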